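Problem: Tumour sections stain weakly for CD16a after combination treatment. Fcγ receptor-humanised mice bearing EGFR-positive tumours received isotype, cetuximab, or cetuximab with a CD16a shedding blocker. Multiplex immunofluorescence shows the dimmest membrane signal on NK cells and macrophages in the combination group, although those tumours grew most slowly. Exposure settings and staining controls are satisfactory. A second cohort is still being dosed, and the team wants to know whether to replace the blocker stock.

Likely cause: The images report how much receptor remains, which depends on synthesis and internalisation as well as cleavage. Within tumours, receptor engagement and cytokines may lower CD16a despite blocked shedding. This mechanism is unproven, but dim tumour staining does not establish that the stock has failed.

Action: Test circulating NK cells from the second cohort before replacing anything.

1. Bleed all groups into anticoagulant, lyse red cells and stain promptly in the cold with a CD16 clone that does not compete with the blocker.
2. By flow cytometry, gate live CD45⁺CD3⁻NK1.1⁺ singlets, excluding myeloid cells and without gating on CD16.
3. Set positivity with a fluorescence-minus-one control and calculate 100 × CD16a⁺ NK cells / all NK cells per mouse.
4. Confirm that cetuximab lowers the value relative to isotype. If the combination prevents that loss, keep the stock.

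Blood monocytes are a poor substitute because they may have no loss to rescue. If the result is unclear, check that the stock preserves surface CD16a and reduces soluble CD16a in PMA-stimulated NK cells.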